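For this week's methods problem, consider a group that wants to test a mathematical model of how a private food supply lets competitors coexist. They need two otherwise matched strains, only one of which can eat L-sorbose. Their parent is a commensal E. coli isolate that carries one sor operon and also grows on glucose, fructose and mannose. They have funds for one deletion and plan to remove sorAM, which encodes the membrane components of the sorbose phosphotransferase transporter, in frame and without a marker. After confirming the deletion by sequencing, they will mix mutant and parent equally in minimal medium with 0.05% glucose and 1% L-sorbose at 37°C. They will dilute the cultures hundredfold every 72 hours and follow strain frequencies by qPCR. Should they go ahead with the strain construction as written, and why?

What we need is a strain that cannot grow on sorbose in this particular medium, and sequencing will only tell us that two transporter genes are gone. So let's ask whether those amount to the same thing.

We can set aside a second sor copy, since there is only one operon. An in-frame, unmarked deletion also makes polarity unlikely and avoids a marker cost. But it leaves the enzymes that convert sorbose 1-phosphate into fructose 6-phosphate, so any other way in could restore growth.

Do we have other ways in? The parent grows on glucose, fructose and mannose, whose phosphotransferase systems have overlapping specificities, and L-sorbose differs from D-fructose at just one stereocenter. We are supplying 10 g/L, which divided by 180 g/mol is about 56 mM, so even a poor transporter could carry useful amounts. With the regulator SorC intact, that uptake could also induce the remaining pathway.

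Would glucose protect us through competition or repression? It would only until that small supply runs out, probably within hours. We then leave the mutant in abundant sorbose for whatever time the parent takes to deplete it or exhaust the medium, and repeated transfers would reward any improvement in uptake. A mutant that looks negative on an overnight plate could therefore still feed during a 72-hour cycle, and qPCR would not tell us that the private resource was shared.

Could we delete just the reductase gene, sorE? That would block catabolism, but leaving the transporter risks a toxic buildup of sugar phosphate. Removing transport and catabolism together still costs only one deletion.

So we should change the construction and delete the whole sor operon. Bypass of sorAM is an inferred risk in this isolate, but it strikes at the model's central assumption, and we can be fairly confident the larger deletion will prevent growth on sorbose. Before mixing, we should grow the mutant alone for 72 hours in the glucose medium with and without 1% sorbose, checking for either extra growth or inhibition.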